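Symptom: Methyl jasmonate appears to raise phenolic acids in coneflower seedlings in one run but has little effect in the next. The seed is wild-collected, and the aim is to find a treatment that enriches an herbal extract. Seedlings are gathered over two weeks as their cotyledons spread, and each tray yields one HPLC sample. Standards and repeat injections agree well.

Possible cause: Each sample mixes fast and slow seedlings in varying proportions. Despite looking alike, these may differ in phenolics more than treated and untreated plants do, and may respond differently.

Remedy: Define early and late windows, pick at the same stage in both, and extract them separately. For each compound, fit treatment, cohort and their interaction, with tray random. Compare treatments within cohorts and report their dry mass shares. Evidence is limited to melon, so run a pilot, and resume pooling if composition and responses match.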